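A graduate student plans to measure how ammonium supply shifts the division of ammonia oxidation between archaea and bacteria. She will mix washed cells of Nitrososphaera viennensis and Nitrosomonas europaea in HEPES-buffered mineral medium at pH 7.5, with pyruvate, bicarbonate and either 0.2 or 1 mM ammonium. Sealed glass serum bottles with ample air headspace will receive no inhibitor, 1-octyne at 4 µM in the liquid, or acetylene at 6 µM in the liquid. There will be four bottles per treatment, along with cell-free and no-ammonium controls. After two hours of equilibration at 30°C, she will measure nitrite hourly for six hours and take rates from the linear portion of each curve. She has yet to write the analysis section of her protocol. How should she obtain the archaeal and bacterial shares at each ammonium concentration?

Both organisms make the same nitrite, so the shares have to come from what each inhibitor leaves running. Acetylene inactivates ammonia monooxygenase in both. Octyne at 4 µM should inactivate the enzyme in Nitrosomonas europaea while largely sparing that of Nitrososphaera viennensis. The question is whether the activity remaining under octyne fairly represents what the archaea do in an uninhibited bottle.

In soil, that would be uncertain, because unknown strains may differ in sensitivity and octyne can be lost to organic matter. Here there are two known strains in liquid, and the dose is specified as the dissolved concentration. Two hours of equilibration should also let inactivation finish before the first sample.

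Could some nitrite disappear before she measures it? There are no nitrite oxidizers to turn it into nitrate, and ample air should keep its reduction by Nitrosomonas small. Washing removes most nitrite carried over from the cultures, and any remainder changes the intercept without changing the slope.

Could stopping the bacteria change the archaeal rate? The archaea might lose a partner that removes peroxide, but pyruvate already does that job. They might benefit from less acidification, but HEPES holds the pH steady. They might also inherit spare ammonium, but they should be near saturation even at 0.2 mM, and using the linear portion excludes any period of serious depletion. We can therefore be fairly confident that the usual subtraction is sound.

She should fit a nitrite slope for each bottle and average the four slopes per treatment, separately at each ammonium concentration. The total rate is the uninhibited mean minus the acetylene mean. The archaeal rate is the octyne mean minus the acetylene mean, and the bacterial rate is the uninhibited mean minus the octyne mean. Dividing each by the total gives the two shares. The cell-free and no-ammonium controls should be nearly flat and need no further subtraction, since acetylene already supplies the background. She can go ahead as designed, reporting the absolute rates and the shares with confidence intervals propagated from the variation among bottles.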